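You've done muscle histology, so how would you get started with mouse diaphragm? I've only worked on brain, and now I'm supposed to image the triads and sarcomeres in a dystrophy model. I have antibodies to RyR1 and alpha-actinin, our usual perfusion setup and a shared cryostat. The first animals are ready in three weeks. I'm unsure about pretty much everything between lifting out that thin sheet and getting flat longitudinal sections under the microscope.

I'd fix the diaphragm pinned flat while it is still on the ribs, then freeze strips and section parallel to the sheet. Practice on two spare mice now.

- Perfuse with PBS, opening the chest above the diaphragm, since the usual approach cuts through it. Remove it with its ring of ribs.
- Pin through the ribs onto Sylgard at resting length. Relax it for ten minutes in calcium-free PBS with 5 mM EGTA, then fix in 2% PFA for 20 to 30 minutes. Overnight fixation can mask RyR1.
- Cut 3 mm wide midcostal strips along the fibers, from rib to central tendon. Sink them in 15%, then 30% sucrose.
- Lay each on a pre-faced block of frozen OCT, cover with OCT and freeze in chilled isopentane. Align carefully, as you have only about 0.3 mm of tissue.
- Cut 10 µm sections at minus 22°C onto charged slides and dry for an hour.
- Use 0.2% Triton, 5% serum and primaries overnight at 4°C. Mouse primaries need an anti-mouse Fab block and a secondary-only control, because damaged fibers contain IgG.

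With a 63x oil objective, expect alpha-actinin lines about 2 to 2.5 µm apart, each flanked by two rows of RyR1. If RyR1 is weak, fix for ten minutes. If flat sections prove difficult, stain teased fiber bundles. Save one hemidiaphragm unfixed and frozen for transverse pathology.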